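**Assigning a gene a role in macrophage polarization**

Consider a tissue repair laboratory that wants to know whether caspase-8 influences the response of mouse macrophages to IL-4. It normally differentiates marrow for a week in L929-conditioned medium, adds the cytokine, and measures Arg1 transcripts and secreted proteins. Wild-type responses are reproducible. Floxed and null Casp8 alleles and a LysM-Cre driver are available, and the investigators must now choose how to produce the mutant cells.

A measurement on cultured macrophages describes only those cells whose progenitors survived. Because early myeloid progenitors require caspase-8, making deletion easier may be counterproductive. In flox/null marrow, one excision removes the last working copy, possibly so early that only cells escaping Cre mature. Requiring two excisions may postpone the loss to a safer stage. L929 medium adds further uncertainty through its variable M-CSF content.

The preferred starting material is thus Casp8 flox/flox LysM-Cre marrow, with Cre-negative littermate marrow as the control. Differentiate it in complete DMEM containing 100 ng/mL recombinant M-CSF, about five times a routine dose. Replate on day 6 and polarize on day 7. Necroptosis need not be blocked by default, and blocking it can conceal the phenotype.

The mechanism and the need for so much M-CSF remain unproven, and success varies among laboratories. Pilot the genotype and medium together, verifying deletion in mature cells by PCR and immunoblot and comparing yield, macrophage markers and LDH release with controls.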